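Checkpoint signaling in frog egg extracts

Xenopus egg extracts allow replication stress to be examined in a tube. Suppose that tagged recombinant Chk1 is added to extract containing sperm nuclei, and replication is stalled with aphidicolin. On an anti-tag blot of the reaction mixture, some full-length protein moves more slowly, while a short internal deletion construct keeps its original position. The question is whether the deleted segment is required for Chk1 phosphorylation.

Unchanged mobility leaves this question open. A shift is visible only when enough molecules separate from the unmodified protein. The full-length control demonstrates that its own response is detectable, but a weaker response could pass unseen.

Set up reactions with and without aphidicolin for the deletion, full-length protein, a nonphosphorylatable site mutant and a control lacking tagged protein. Immunoprecipitate through the tag in cold buffer containing phosphatase inhibitors, using far more material than one lane could hold. Blot one portion for the tag and another with an antibody validated for the phosphorylated frog equivalent of S345. Confirm that the deletion leaves this epitope intact.

A reproducibly induced phospho-specific band of any strength shows that phosphorylation can occur without the segment. A negative requires an absent band, similar recovery of both constructs, a full-length response and clean negative controls. It applies to that site alone.

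This approach rests on limited experience in fission yeast, where the input is about 10 mg of protein. For egg extract, dilute the positive control to check how weak a response you could see.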